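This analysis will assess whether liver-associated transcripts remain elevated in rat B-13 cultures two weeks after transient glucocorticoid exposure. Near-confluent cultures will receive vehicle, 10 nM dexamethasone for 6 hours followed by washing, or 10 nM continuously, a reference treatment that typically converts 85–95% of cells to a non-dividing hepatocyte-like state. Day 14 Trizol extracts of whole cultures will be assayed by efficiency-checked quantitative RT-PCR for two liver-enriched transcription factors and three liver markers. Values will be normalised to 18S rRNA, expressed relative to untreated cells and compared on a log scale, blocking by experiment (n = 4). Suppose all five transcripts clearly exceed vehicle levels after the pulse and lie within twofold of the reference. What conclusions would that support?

Let's start with what we measure: transcript per unit of ribosomal RNA, which is roughly the fraction of responding cells multiplied by their expression level. Our reference is about 90% converted, and the pulse gives at least half its signal for all five transcripts.

Could a few very active cells be supplying that? If only 5% responded, each would need about nine times the expression of a converted reference cell, across both transcription factors and all three markers. That is implausible after a shorter exposure to the same dose. At ordinary converted levels, we need roughly 45% of the culture or more, assuming similar RNA content per cell. Also, converted cells stop dividing, so any growth of unconverted cells would dilute our signal. We can reasonably discount a rare subpopulation, although we can't distinguish half the cells responding fully from most responding partly.

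Next, could the pulse really be continuous exposure through carryover? We start at only 10 nM, and dexamethasone binds reversibly and diffuses out of cells. Even two washes, each leaving roughly 5% behind, bring the medium to about 0.025 nM, far below the nanomolar receptor affinity, and feeding dilutes it further. Retained drug is unlikely to sustain a near-reference response for two weeks. Likewise, messages made during those six hours should long since have decayed, given typical half-lives of hours to a few days.

So we can conclude that a six-hour exposure is sufficient to produce liver-associated expression that is still elevated at day 14, at levels approaching continuous treatment. That supports a lasting switch towards the hepatocyte-like state, probably in a substantial share of the cells, without continued dosing. We would need cell staining to claim 85–95% conversion, and further experiments to establish liver function, permanence or the mechanism of the memory.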